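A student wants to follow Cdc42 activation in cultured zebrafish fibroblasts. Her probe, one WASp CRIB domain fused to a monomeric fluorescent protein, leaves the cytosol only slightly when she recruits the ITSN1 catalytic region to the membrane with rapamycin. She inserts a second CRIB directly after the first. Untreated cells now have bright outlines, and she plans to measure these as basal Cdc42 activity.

**1. Do the outlines establish basal activity?**

No. Back-to-back WASp CRIB domains can put a probe on the plasma membrane before stimulation, probably leaving less room for a response. Repetition may amplify weak lipid binding, but that explanation is untested. The evidence is qualitative and comes from one construct in HeLa cells, so she must check her fish cells herself.

**2. Should she change the promoter or the probe?**

She should change the probe, because the rim appears even with a weak promoter. She can place the fluorescent protein between the two CRIBs, or fuse one CRIB to dimericTomato. Both arrangements partly prevent resting membrane binding and improve relocation over a single domain.

**3. How should she choose between them?**

She should image both and her original probe at low expression alongside free fluorescent protein, setting aside any with a strong resting rim. She then adds rapamycin, records for about five minutes and calculates cytosolic depletion as 100 × (1 − after/before) from background-corrected intensities. She wants the largest depletion accompanied by a rising membrane-to-cytosol ratio, with a membrane marker excluding shape changes.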